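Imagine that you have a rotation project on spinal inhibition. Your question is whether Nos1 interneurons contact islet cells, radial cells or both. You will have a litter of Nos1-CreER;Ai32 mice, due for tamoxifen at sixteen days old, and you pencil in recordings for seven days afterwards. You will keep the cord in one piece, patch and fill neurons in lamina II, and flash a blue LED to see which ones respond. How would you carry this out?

Those seven days are what an experienced physiologist would circle. At that interval, a brief flash of modest intensity only nudges these neurons. They carry the label and they depolarize a little, but they don't spike. You could spend your entire rotation recording silence from connected cells. By three weeks the photocurrents are much larger. Opsin buildup is the probable explanation, though the mice are older too.

So move your recordings back a fortnight. Then make the first cells you patch the fluorescent ones, with the same intact cord and the same LED. Give ten pulses, five milliseconds each, at 0.1, 2 and 10 hertz, and count spikes at each rate. Clamp at minus seventy millivolts and measure the current during half a second of light. If you find hardly any current and no spikes, try more light or come back later. If only the fast rates fail, stay slow.

Once they fire, turn to your islet and radial cells. Give ten pulses at 0.1 hertz, look for a short, fixed latency, and confirm direct contacts in tetrodotoxin plus 4-aminopyridine.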